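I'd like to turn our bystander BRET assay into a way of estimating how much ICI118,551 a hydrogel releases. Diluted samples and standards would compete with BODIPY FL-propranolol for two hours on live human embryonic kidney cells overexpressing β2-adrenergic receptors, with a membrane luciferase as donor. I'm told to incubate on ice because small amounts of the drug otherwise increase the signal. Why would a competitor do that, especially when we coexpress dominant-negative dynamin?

Low ICI118,551 concentrations do increase the signal in these cells after two hours at room temperature, despite the dynamin mutant. The cause is unsettled. Bystander BRET tracks tracer density near the luciferase, and the drug might bring more receptor to the surface, free tracer from intracellular sites, or shift receptors toward the donor. Ice restores a regular competition curve whichever is responsible.

Your dilute samples would otherwise read higher than drug-free wells. Keep samples and standards together on ice for both hours, add coelenterazine, read at 27 °C, and interpolate from that plate's one-site standard curve.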